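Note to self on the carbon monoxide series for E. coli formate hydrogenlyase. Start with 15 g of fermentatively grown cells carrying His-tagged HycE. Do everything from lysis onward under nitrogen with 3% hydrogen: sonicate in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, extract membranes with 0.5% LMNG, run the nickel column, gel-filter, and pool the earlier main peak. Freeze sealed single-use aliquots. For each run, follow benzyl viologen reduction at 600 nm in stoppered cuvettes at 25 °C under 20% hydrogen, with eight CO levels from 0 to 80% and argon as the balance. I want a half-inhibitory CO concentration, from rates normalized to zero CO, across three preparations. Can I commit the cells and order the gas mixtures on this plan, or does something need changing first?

The main question is whether a CO cuvette differs from the zero-CO cuvette in anything else that affects the rate. Hydrogen would be the serious candidate, since it competes with CO at the nickel-iron site, but it stays at 20% throughout, with CO replacing only argon. Even the top mixture is feasible, containing no argon. The result will be an apparent value at that hydrogen level, which is what the design seeks. CO acting as an electron donor is not a realistic concern, because E. coli lacks a CO dehydrogenase. DTT carried over with the enzyme might reduce a little viologen, but it is diluted and equal across the series.

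The identity of the activity comes next. Fermentative cells contain other hydrogenases that reduce benzyl viologen, but affinity purification through HycE followed by gel filtration selects strongly against them, and nothing stated suggests carryover. The earlier main peak is the sensible choice for the assembled complex. Some loss of formate dehydrogenase would matter little, since the electrons here come from hydrogen. LMNG is mild, and 1 mM DTT is tolerated by most nickel resins.

Oxygen damage and ageing could imitate inhibition if they varied along the series. Anaerobic handling, stoppered cuvettes and sealed single-use aliquots address both, while normalization absorbs differences in active fraction between preparations. The midpoint is not known in advance, but eight levels reaching 80% give a broad search, and CO typically inhibits this class of enzyme well within that range. Failure to reach half inhibition would still yield an informative bound.

None of these concerns warrants a redesign, and confidence in the plan is high. Commit the cells and order the mixtures as written.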